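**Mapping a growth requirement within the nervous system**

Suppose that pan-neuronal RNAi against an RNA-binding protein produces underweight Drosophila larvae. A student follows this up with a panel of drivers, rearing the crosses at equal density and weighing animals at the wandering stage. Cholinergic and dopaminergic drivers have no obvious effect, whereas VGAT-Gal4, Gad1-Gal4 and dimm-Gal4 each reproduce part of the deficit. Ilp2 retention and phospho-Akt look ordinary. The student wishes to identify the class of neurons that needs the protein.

The customary approach treats two agreeing GABAergic drivers as confirmation, but this assumes that they act through the same cells. In larvae, the widely used VGAT-Gal4 and Gad1-Gal4 lines differ in expression, and each coincides only partly with GABA staining. VGAT-Gal4 also covers the insulin-producing cells (IPCs), which regulate growth and lie outside the Gad1-Gal4 pattern. The peptidergic drivers dimm-Gal4 and amon-Gal4 include them too.

Ordinary insulin readouts do not settle the matter, as IPCs apparently have other ways of influencing size. Nor do pan-neuronal Gal80 and tsh-Gal80, which cannot distinguish IPCs from other brain neurons. The student should proceed as follows, weighing males and females separately.

First, express a reporter with each driver and co-stain for GABA and Ilp2. Include the stage at which the growth curves separate.

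Second, add Ilp2-Gal4 to the knockdown panel. A comparable deficit points to IPCs, with the reservation that this driver is weakly active in some nerve cord neurons.

Third, subtract IPCs from every driver that labels them, using larvae carrying the driver, UAS-RNAi, Ilp2-LexA and LexAop-Gal80. Measure the deficit against matched controls with and without subtraction. Its disappearance implicates IPCs, its reduction suggests several sites, and its persistence directs attention elsewhere.

Fourth, check that the protein returns to IPCs or that the reporter vanishes from them. Around one larva in five may be incompletely protected, leaving a misleading residual deficit. This check matters especially for VGAT-Gal4, to which the technique is being extended from Ilp2-Gal4.

Finally, if Ilp2-Gal4 and Gad1-Gal4 both give partial phenotypes, use them together. A stronger phenotype nearing the pan-neuronal one supports additive roles.

Functional support comes from a single gene, so this protein may prove dispensable in IPCs. Even then, other GABA-negative neurons remain candidates. The conclusion stays "required in Gad1-Gal4-expressing cells" until an intersectional experiment, checked by GABA staining, narrows it.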